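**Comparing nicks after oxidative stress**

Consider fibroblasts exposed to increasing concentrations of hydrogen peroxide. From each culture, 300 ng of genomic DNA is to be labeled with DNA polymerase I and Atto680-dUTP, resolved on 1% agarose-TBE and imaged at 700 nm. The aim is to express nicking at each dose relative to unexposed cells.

Separation from free nucleotide does not establish that a band contains incorporated dye. Practical experience, although limited, shows that some Atto680-dUTP batches carry fluorescent impurities migrating slightly slower than DNA. Counted as signal, these flatten the relative dose response.

Test every batch by running an unpurified reaction, complete except for polymerase, next to the weakest sample. If its fluorescence around the DNA position is comparatively negligible, load directly. Otherwise, pass all stopped reactions through P30 spin columns, and verify that a similarly cleaned no-polymerase control is clear before quantifying.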